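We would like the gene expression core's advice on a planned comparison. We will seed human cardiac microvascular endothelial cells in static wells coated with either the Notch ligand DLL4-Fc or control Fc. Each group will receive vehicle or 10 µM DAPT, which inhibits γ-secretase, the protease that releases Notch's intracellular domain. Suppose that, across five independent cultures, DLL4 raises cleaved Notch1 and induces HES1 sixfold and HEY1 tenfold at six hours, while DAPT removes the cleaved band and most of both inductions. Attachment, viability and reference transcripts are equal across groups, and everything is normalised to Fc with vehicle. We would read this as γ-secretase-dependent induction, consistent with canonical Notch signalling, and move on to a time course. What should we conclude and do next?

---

Your reading depends first on whether six hours suits the biology. Notch cleavage begins within minutes of ligand engagement, and direct targets generally rise within an hour or two. Even allowing an hour or so for attachment, the cells have had several hours of signalling. HES1 is known to repress itself and can oscillate, so sixfold may not be its peak, but that affects the size of the response without changing its interpretation. HEY1 and cleaved Notch1 also move with it across five cultures.

Could the inhibitor be misleading you? DAPT at 10 µM is well above the submicromolar concentrations that usually inhibit cleavage in cells, and loss of the band shows that it worked here. General toxicity or poorer contact with the coating could lower expression, but equal viability, attachment and reference transcripts argue against both. The small remaining induction needs no second pathway, since a little cleavage below the detection limit of a blot could sustain it.

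Endothelial cells also signal to each other, so DAPT might merely lower the baseline. However, removing a baseline of one unit cannot subtract most of a six- or tenfold response, and your Fc plus DAPT group already measures that effect. Fc alone accounts for the tag. Static culture limits what you can say about vessels under flow, but you make no such claim.

Finally, γ-secretase has many substrates, so DAPT alone could not establish that Notch1 is the responsible receptor or that RBPJ is required. Here it accompanies a Notch ligand, receptor cleavage and two established targets, and your wording claims only consistency with the canonical pathway. A knockdown would answer a narrower question that you have not asked.

None of these alternatives undermines the comparison. You can conclude with high confidence that DLL4 induces HES1 and HEY1 in a largely γ-secretase-dependent manner, consistent with canonical Notch signalling. Please go ahead with the time course as planned.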